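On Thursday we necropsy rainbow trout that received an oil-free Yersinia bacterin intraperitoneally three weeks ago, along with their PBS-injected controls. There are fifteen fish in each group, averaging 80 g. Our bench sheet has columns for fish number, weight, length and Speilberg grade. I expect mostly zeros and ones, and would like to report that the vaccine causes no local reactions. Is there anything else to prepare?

Add columns, because low grades cannot support that claim. Speilberg scoring counts pigment only at 5–6, yet plain bacterin can readily pigment trout without causing adhesions. Rate pigment and adhesions separately (0 none, 1 single, 2 moderate, 3 extensive), checking the fat under the injection site. These ratings still miss fluid and fibrin, so note distension before opening and fluid afterwards, and fix the injection site, anterior kidney, spleen, liver and heart for martius scarlet blue staining. Expected frequencies are poorly established, so judge every finding against your PBS fish.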